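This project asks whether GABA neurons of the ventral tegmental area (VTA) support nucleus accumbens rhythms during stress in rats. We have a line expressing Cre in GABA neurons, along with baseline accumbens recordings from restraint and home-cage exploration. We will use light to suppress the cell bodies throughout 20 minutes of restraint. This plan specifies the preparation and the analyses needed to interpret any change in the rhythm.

We will use eNpHR3.0. Although eArch3.0 offers large currents, its inhibition of mouse VTA GABA neurons can fade within a minute, whereas eNpHR3.0 can remain effective for half an hour. Fading could make necessary neurons appear irrelevant. The evidence is thin, comes from mice and varies between laboratories, so a rat pilot must pass step 5 before the main experiment begins.

1. We will inject Cre-dependent AAV5-eNpHR3.0 bilaterally, starting from the mouse volume of about 0.5 µL per site, and wait at least four weeks.

2. We will deliver continuous 561 nm light at about 10 mW through 200 µm, 0.22 NA fibers. Fluorophore-only controls will receive identical illumination. Any power reduction to limit heating will require revalidation.

3. Using optrodes, we will apply one-second pulses ten seconds apart. Units qualify if their firing decrease exceeds 95% of the differences from shuffled light-on and light-off bins. This demonstrates only responsiveness.

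4. We will then illuminate for all 20 minutes and calculate remaining activity as 100 × light-on firing / light-off firing. Both rates will come from restraint, because stress itself alters firing. Bins will span five seconds during the first minute and one minute thereafter, since an overall average could conceal fading.

5. We will compare each bin with 100% using Bonferroni-corrected one-sample tests and require late suppression to be about as deep as early suppression. Drift toward 100% will count as escape. Passing will support sustained suppression, without establishing complete silencing.

6. We will continue recording after light offset, because chloride loading and rebound could affect any subsequent measurements.

Accumbens 2–7 Hz power will be compared between groups during restraint, the state in which it depends on these neurons in mice. Since that dependence is our question in rats, direct firing measurements will decide whether inhibition worked.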